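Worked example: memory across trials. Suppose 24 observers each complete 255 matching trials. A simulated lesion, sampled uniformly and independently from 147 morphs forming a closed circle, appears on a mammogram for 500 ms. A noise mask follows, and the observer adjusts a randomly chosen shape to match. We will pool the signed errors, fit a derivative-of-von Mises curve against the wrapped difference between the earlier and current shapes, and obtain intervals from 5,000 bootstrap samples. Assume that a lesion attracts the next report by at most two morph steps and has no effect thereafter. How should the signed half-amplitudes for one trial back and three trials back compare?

The one-back half-amplitude should be positive and no more than about two morph steps, while the three-back value should be near zero.

The previous lesion pulls the report towards itself, so the error tends to share the sign of the earlier-minus-current difference. The lesion three trials back exerts no pull and is independent of the intervening lesions, so it cannot borrow their effect.

Could a fixed preference for certain shapes mimic attraction, given that both the error and the difference involve the current shape? That would require the difference to carry information about which shape is being shown. With independent, uniform sampling around a closed circle, every wrapped difference is equally likely for every current shape. Fixed biases therefore add scatter without producing a trend. Nor does the fit favour attraction, since a signed amplitude fitted to noise can fall on either side of zero.

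Across the roughly 6,000 trials, the three-back bootstrap interval should usually include zero. The one-back interval should exclude it if the pull is large enough relative to the matching noise.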